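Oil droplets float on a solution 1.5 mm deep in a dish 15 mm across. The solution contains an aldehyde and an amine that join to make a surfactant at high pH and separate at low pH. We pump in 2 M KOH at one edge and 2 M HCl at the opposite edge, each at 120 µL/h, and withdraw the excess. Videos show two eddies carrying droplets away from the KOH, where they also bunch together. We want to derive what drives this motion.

Most people would start from the surfactant, which lowers tension near the base and pulls the surface outward. That Marangoni explanation fits the direction, but the videos record the sum of everything the feeds do.

Take depth h, width L, viscosity μ and speed U.

The feeds add volume. A rate Q crossing an area hL gives U ≈ Q/(hL), here 1.5 µm/s.

They also add dense liquid. A density difference creates a pressure gradient of order Δρgh/L, resisted by viscous forces of order μU/h². Allowing for return flow gives U ≈ Δρgh³/(48μL). These feeds differ by about 60 kg/m³, permitting roughly 3 mm/s before dilution.

Lastly, balancing surface stress Δγ/L against shear gives U ≈ Δγh/(4μL). About 0.1 mN/m would match the buoyancy estimate. Tensiometry on separate solutions gives only an upper bound on Δγ.

So the feeds could produce the eddies without surfactant. Direction cannot decide this, because a single overturning cell may misrepresent a round dish with two dense feeds and an outlet. Separate the contributions at fixed depth and feed rate.

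1. Most importantly, keep both feeds and omit the aldehyde, then the amine. Anything surviving both omissions does not need their product.
2. Swap the inlets to see whether the pattern follows the solutions.
3. Replace each feed with water, then both. This removes chemistry and density contrast together, so it cannot distinguish them.

In every run, map circulation by particle image velocimetry averaged over about two minutes, and separately record where droplets gather and disperse. If eddies persist while bunching vanishes, credit the feeds with circulation and the surfactant with clustering. Compare speeds, since the surfactant may still contribute.

Buoyancy remains unproven, because heat, salt gradients and any emulsifier are still present. Match the densities of both feeds and the bath, or reverse the contrast, using an additive with little surface activity. Buoyant flow should weaken or reverse.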